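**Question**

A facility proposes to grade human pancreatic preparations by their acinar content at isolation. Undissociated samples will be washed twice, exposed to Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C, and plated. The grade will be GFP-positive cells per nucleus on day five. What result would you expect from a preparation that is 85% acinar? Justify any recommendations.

**Model answer**

The assay seeks a starting composition, but takes many hours to register it in material that has not been stabilised. Such material continues to alter, and its initial form is underestimated. For example, a transporter protein can be largely lost from scraped intestinal lining before it is measured, probably because digestive enzymes attack it during handling.

Here the loss is of gene activity. Acinar cells at 37°C quickly adopt a duct-like character, so the Amylase promoter declines before many have produced Cre. Together with incomplete delivery, this will put the score far below 85%, and a good preparation could be rejected.

Transduction should instead run overnight at 4°C, a temperature that preserves acinar differentiation and at which adenovirus remains effective. Each virus is added at a multiplicity of 100 in cold, serum-free medium. The cells are then washed and given five days at 37°C with 5% serum to express the label. The yield exceeds that of warm transduction, but is still only about 30%. The facility should therefore measure purity by staining freshly fixed cells for amylase, and use cold overnight transduction when it needs living, labelled acinar cells.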